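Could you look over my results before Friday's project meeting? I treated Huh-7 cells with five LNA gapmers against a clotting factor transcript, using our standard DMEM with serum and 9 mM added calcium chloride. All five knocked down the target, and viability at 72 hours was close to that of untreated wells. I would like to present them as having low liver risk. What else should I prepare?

Reporting low risk now could pass a hepatotoxic gapmer as safe. Your DMEM supplies glucose, so these cells can live on glycolysis despite damaged mitochondria, however good the uptake. Replacing that sugar with galactose makes them depend on respiration and can expose much clearer injury.

Repeat the experiment in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, beside matched glucose plates. Titrate to about 3 µM, including one gapmer known to harm mouse liver and one known to be tolerated. Measure viability and caspase 3/7 across days two to five. Subtract background, then divide by oligo-free wells with the same sugar and calcium.

Trust the plates only if untreated galactose cells remain healthy and the two controls diverge. Flag any candidate whose toxicity rises with concentration in galactose, whatever happens in glucose.

On Friday, say that delivery is confirmed and safety is unresolved. This approach has little validation with gapmers, so check it against compounds whose animal outcomes you know.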